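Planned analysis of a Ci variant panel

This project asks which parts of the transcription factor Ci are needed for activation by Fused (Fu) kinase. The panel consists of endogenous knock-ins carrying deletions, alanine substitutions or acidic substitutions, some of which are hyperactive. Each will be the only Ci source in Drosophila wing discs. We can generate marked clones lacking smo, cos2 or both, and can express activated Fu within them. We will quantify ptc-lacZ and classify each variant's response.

The usual approach removes Cos2 to sensitize the assay and scores only increases, but this can misclassify variants that respond well when Cos2 is present. Without Cos2, Fu still strongly stimulates intact Ci, yet fails to stimulate, and often inhibits, variants missing a site cluster, including hyperactive deletions.

We will first map every variant against all reported sites, including S218, S286/T294, S1230 and S1382. Where sites are lost, we predict a fall without Cos2, or little change if other sites carry acidic mimics.

Each variant and dose-matched wild type will be tested in smo and smo cos2 clones, with and without Fu. We will divide clone intensity by same-experiment wild-type border intensity and test the with-minus-without difference two-sided. Wild type must rise without Cos2. Full-length Ci and anterior Engrailed staining will check abundance and saturation.

No variant will be called unresponsive until its border has been compared with and without Fu kinase activity. Evidence for the reversal is limited, and deletions remove more than sites, so point mutants will confirm attributions.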